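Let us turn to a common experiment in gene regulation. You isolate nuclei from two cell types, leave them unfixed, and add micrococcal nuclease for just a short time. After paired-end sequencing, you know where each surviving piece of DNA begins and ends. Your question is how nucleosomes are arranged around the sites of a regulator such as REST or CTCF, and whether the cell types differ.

Map the flanking nucleosomes with fragments of about 162 to 188 base pairs, and draw a second curve for those of 122 to 137. Leave the lengths between them out. Yes, that removes 147, the number you all memorised.

Why would we do that? A bound site can itself yield a fragment almost as long as a nucleosome core. Pool everything from 130 to 200, and you may count the regulator as a nucleosome, then report an eviction when it departs. Fortunately, a short digest leaves linker on many real nucleosomes, so going longer pulls the signals apart.

Not every laboratory finds this pattern. Check it by graphing fragment length against position relative to the motif where binding is strongest. Start your long window above the central spot, and use it for all comparably digested samples.

And what is that spot? Size cannot tell you. At CTCF sites it may include fragile nucleosomes. Before you label it, or announce that the factor has gone, you need H3 ChIP at two digestion strengths and factor ChIP in both cell types.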